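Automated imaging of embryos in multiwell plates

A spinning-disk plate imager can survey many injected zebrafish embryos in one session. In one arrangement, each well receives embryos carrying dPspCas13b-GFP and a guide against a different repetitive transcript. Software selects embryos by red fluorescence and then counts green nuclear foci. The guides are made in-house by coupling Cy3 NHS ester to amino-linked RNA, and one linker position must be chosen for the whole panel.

Choose a 5′ amino linker, which places Cy3 on the free spacer end, and keep the 3′ direct repeat free of linker, dye and stabilizers. Although either end couples readily, the protein depends on recognizing the repeat. Dye at that end may extinguish the foci while embryos still pass the red filter, making expressed genes appear silent. At the spacer end, it tends to enhance contrast. Support for this rule comes from few guides, so try one against its undyed counterpart and a non-targeting control before making the panel.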